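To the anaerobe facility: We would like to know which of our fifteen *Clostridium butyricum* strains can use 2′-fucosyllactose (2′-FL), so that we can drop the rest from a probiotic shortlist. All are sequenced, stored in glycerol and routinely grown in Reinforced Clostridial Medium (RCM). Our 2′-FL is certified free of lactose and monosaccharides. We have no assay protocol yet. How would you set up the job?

Reply: Contaminating sugars often raise fears of false positives, but your certificate disposes of those. What shapes our design is that you want a statement about what a strain can do, whereas a culture reports only what it does in one recipe. When an ability depends on the surrounding nutrients, an unlucky recipe makes it look absent.

If we simply used your RCM without its glucose, you might discard useful candidates, and healthy glucose controls would give no hint of it. In the related *C. perfringens*, the base decides the apparent answer: strains showing no growth benefit from 2′-FL in RCM can ferment it in yeast-Casitone medium. The evidence is narrow and the effect unexplained, so we would check for it in your species without assuming it.

We propose glucose-free RCM alongside yeast-Casitone, which contains 10 g/L Casitone and 2.5 g/L yeast extract, plus bicarbonate, cysteine, salts, haemin and vitamins. Each gets 1% 2′-FL and its own no-sugar, glucose and uninoculated controls, and we will include a known user. After 48 hours of growth readings, we will measure remaining sugar and organic acids in every culture.

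Keep any strain that removes 2′-FL and makes extra biomass or acid in either base. Please also send the genomes. For negatives carrying a GH95 fucosidase, we will check for predicted secretion and for a complete fucosyllactose transporter, and suggest further media where either is present.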